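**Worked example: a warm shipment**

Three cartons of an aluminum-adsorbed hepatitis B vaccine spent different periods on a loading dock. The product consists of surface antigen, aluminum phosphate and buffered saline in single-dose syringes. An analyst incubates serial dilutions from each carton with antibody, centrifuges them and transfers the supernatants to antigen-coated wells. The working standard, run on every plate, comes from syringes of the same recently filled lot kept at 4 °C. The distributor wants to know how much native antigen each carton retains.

Before sharing a standard curve, consider what accompanies the free antibody into the wells. A soluble preservative such as thimerosal is not removed by centrifugation and can depress the upper plateau and alter the slope, probably by acting on the coating or antibody. A product containing it needs an unstressed reference that contains it too.

These syringes contain no preservative, and the standard has exactly their composition. The ordinary analysis with one standard is therefore correct for all three cartons.

Fit the standard's optical densities to OD = bottom + (top − bottom)/(1 + (x/EC50)^slope), with x as the nominal antigen concentration. Carry its plateaus and slope over to every carton, estimating only the midpoint, EC50. The percentage retained is 100 × standard EC50/carton EC50. A carton that needed twice the nominal concentration to reach the midpoint would thus retain half its antigen.

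Apply the routine acceptance checks. The points should follow the standard's shape, known dilutions should recover at 80–120%, and relative standard deviations should not exceed 20%. No additional reference is needed.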